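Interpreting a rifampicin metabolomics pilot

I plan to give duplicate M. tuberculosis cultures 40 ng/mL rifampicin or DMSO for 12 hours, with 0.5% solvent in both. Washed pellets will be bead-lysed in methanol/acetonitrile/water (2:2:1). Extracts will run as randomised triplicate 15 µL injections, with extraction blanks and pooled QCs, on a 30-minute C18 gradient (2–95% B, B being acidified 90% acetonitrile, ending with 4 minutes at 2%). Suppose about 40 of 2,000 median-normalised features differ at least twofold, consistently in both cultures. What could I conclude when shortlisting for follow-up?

A C18 gradient elutes metabolites roughly in order of hydrophobicity, and each feature's intensity tracks its relative abundance between samples. Reaching 95% B clears most retained material, and the final low-organic step resets the column. Sticky compounds could still carry into the next injection, but this is typically around a percent or less of the preceding signal. With randomised order it would reach both groups and tend to shrink differences. It would not plausibly create twofold changes that repeat across injections and both cultures, and the blanks would reveal any substantial residue.

You can therefore treat the 40 features, about 2% of the total, as a reasonable shortlist of candidates associated with 12 hours of rifampicin exposure. Rank them by fold change, precision in the pooled QCs and signal above blank. Merge adducts and isotopes, and set aside any ions from the drug itself. With two cultures per condition these are pilot leads, so take the best forward for identification by MS/MS and standards, and confirmation in more cultures.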